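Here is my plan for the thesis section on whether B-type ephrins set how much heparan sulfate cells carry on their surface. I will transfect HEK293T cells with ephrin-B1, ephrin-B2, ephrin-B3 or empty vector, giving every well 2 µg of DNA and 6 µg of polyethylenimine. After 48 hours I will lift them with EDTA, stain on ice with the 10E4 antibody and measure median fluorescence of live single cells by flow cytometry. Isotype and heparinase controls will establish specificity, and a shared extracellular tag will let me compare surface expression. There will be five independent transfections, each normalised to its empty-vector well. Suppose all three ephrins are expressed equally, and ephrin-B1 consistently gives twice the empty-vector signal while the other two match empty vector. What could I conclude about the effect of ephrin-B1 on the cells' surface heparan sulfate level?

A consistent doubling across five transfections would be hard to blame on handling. It is a doubling relative to empty vector, though, so its meaning depends on whether that well represents resting cells. Polyethylenimine is a polycation whose complexes bind heparan sulfate proteoglycans and enter cells with them. It could therefore deplete the very thing you are staining.

Suppose untreated cells would read 100 and transfection lowers that to 40. If ephrin-B1 merely limited the loss and left 80, you would see your twofold result with no rise above normal. Equal doses cannot cancel an effect that one protein counteracts, and the other two ephrins would match empty vector if they lacked that ability. How much depletion remains at 48 hours has to be measured.

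You could conclude only that ephrin-B1 gives twice the 10E4 staining of empty vector in polyethylenimine-transfected cells. I would add untreated cells to every replicate and repeat the comparison, at similar ephrin expression, with another delivery method, such as Lipofectamine, whose empty-vector well matches those untreated cells. Staining above the untreated level with both methods would support a rise in resting heparan sulfate. An effect confined to polyethylenimine, moving the signal back towards untreated cells, would suggest protection from loss caused by the reagent.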